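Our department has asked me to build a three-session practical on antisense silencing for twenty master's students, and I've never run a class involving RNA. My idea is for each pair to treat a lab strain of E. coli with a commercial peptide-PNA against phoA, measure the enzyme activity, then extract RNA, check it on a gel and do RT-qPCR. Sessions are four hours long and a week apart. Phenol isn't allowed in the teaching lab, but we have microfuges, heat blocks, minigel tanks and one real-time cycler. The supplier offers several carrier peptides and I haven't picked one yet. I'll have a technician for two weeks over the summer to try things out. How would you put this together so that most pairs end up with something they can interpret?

I'd keep your plan, with enzyme activity as the main result and RT-qPCR as an open question, since PNA blocks translation and mRNA may fall only modestly. Choose the KFF carrier, the best documented in E. coli, on a 10 to 12-mer covering the start codon.

Use MG1655, as several cloning strains lack functional phoA. The gene needs phosphate starvation, so have the technician supply log-phase cells washed into phosphate-free MOPS medium, and add PNA immediately, because enzyme already made will persist. Each pair runs four cultures in low-binding tubes: water, antisense, scrambled PNA and an uninduced control with 2 mM phosphate.

In session one, students treat for about 90 minutes, read OD600, freeze pellets after adding an RNA stabiliser, and assay activity with p-nitrophenyl phosphate at 405 nm. In session two, they extract using lysozyme and a guanidine-based column kit with DNase, run a 1.2% agarose gel and make random-primed cDNA, which stores more safely than RNA. Provide gloves, filter tips and individual reagent aliquots to contain RNase contamination.

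Session three is qPCR and analysis. Four samples with two genes in duplicate makes 160 wells, so plan two runs on a 96-well cycler, using the spare wells for no-RT and no-template controls. Pool the class data so that one failed tube spoils nobody's conclusion.

Over the summer, spend week one on induction timing and a 1 to 10 µM titration, seeking at least a halving of activity with no effect from the scrambled control. Check the primers and that a reference such as gyrB stays steady during starvation. Try the extraction on cells treated with each conjugate too, and if you end up with Tat, keep the lysozyme lysis, as the hot formamide shortcut may shift the rRNA bands. If knockdown is weak, try the permeable strain AS19; if induction is awkward, IPTG-induced lacZ is easier, though it needs another PNA. Use week two for a timed rehearsal and freezing spare pellets, RNA and cDNA, so any pair can rejoin after a mishap. Order the PNAs early, as synthesis can take weeks.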